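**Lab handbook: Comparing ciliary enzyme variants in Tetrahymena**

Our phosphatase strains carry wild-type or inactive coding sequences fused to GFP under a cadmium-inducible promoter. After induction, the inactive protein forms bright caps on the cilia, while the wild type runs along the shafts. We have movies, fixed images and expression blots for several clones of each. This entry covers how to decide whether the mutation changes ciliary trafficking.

The detail that matters is that every cap consists of an overproduced GFP fusion in a very small space. Weak attraction between GFP molecules could hold it there, while the active enzyme never becomes concentrated enough to stick. Our blots measure whole cells, and our clones all share the tag, so neither excludes this.

1. **Look up the GFP variant.** Many common versions lack a monomerizing substitution.
2. **Rebuild both alleles with an unrelated monomeric tag, such as mCherry.** This is the decisive step. Retain the promoter, linker and fusion position so that any change can be assigned to the tag.
3. **Induce all four constructs to similar levels and test the new wild type for biological activity.** Low expression or a damaged fusion could otherwise explain missing caps.
4. **Trace intensity from base to tip.** Use regional means to compute (tip − background)/(shaft − background), where about one means no enrichment. Compare alleles under each tag against the spread between clones, since clones differ even without a mutation.
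5. **Add a transport marker in a second color.** Its distribution reveals whether the machinery piles up, and kymographs reveal whether the mutant moves with it.
6. **Interpret only what survives retagging.** Persistent caps justify work on delivery, retention and retrieval. Record caps seen only with GFP as a likely artifact and exclude them from models, because a tag can account for the whole phenotype.
7. **Settle disagreements independently.** Red proteins can mislocalize too. Use monomerized GFP, a small epitope or an antibody against the untagged mutant, preferably at native expression. If such evidence already confirms the caps, retagging is less necessary.

Evidence for this artifact is limited and mostly qualitative. Its frequency is unknown and self-association is only a proposed cause, so let these checks decide for each protein. Until then, describe the caps as a property of the GFP fusion.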